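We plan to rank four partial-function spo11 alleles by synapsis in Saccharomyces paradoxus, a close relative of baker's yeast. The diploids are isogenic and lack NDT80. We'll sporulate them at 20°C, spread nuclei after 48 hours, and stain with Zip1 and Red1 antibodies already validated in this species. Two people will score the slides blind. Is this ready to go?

**Best answer:** People will ask whether the antibodies cross-react, but your validation covers that.

I'd look instead at the long stretch between starting the process and inspecting it. Whatever falls behind early can draw level during such a gap. Insect farmers meet this when batches of larval feed heat up at different times: one overheats early, another warms later, and at harvest their temperatures match.

Your alleles could converge while held in prophase. In S. cerevisiae, long, cold ndt80 arrest lifts certain severe spo11 hypomorphs from occasional partial synapsis to some complex in nearly every nucleus, probably because breaks continue to form. Other alleles gain almost nothing, so even their order is unreliable. For your species this is only a suspicion, but you risk labelling a severe allele mild. Comparing each allele with and without arrest would settle it: rescue should appear as greater synapsis in the arrested version.

Base the ranking itself on NDT80 diploids, held at 20°C throughout. Don't borrow harvest times from baker's yeast, but run a pilot for each strain to find when Red1-positive nuclei and synapsis peak. Let Red1 define the stage, score at least 100 positive nuclei for two or more Zip1 lines, and make sure that the ranking survives at the samples on either side.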